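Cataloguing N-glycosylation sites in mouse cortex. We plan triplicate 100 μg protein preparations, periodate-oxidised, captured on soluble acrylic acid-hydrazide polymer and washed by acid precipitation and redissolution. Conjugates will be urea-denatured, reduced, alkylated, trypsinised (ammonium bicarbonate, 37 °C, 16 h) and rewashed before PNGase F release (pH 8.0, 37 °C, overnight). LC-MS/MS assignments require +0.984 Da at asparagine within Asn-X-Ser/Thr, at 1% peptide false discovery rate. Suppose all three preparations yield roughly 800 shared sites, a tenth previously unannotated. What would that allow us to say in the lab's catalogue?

Let's start with what hydrazide capture grew up on, which is largely serum: soluble proteins carrying oxidisable glycans that PNGase F can remove. Does cortex offer the same? Its glycans are less sialylated, but mannose and other sugars also have vicinal diols, so ordinary periodate conditions will oxidise them. Mammals lack the core α1,3-fucose that blocks PNGase F. Cortex is rich in lipid and membrane proteins, so incomplete extraction could cost us sites, but it would not invent them.

Next we should ask whether the mass shift could arise without a glycan. Two long incubations near pH 8 will deamidate some asparagines, especially in Asn-Gly, giving the same +0.984 Da, and this would recur across preparations. However, a false site needs an unoccupied sequon to deamidate and its peptide to survive the washes after digestion. Most asparagines lie outside sequons, and unattached peptides are heavily depleted. To explain the new sites, we would need about 80 such coincidences, whereas a handful is more plausible. Those, and the roughly eight misidentifications a 1% rate suggests, may fall disproportionately among the unannotated entries.

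So we can catalogue about 800 reproducibly detected N-glycosylation sites in mouse cortex, supported by capture, enzymatic release and sequon, with about 80 marked as previously unannotated. We should flag Asn-Gly entries, and confirm any individual new site we intend to build on by release in ¹⁸O water or a no-enzyme comparison. The list does not establish occupancy, glycan structure or completeness.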